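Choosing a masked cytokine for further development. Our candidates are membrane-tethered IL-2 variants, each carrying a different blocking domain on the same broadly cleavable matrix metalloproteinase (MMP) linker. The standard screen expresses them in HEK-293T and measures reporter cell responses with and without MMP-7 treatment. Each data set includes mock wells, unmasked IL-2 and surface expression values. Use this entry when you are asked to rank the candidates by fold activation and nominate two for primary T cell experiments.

1. Before ranking, test length-matched 3C protease linkers. HEK-293T expresses MMP-2, -11, -15, -16 and -17, which can nearly erase a good candidate's fold activation. Background confined to the MMP version implicates the cells.
2. If so, rescreen with all five genes knocked out. Marimastat alone can leave enough activity to distort rankings.
3. Use MMP-knockout reporter cells too, because cutting can continue during readout.
4. Confirm that expression-normalized background matches the 3C version, since experience elsewhere is mixed. Then nominate the two largest fold activations among candidates that regain roughly unmasked activity.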